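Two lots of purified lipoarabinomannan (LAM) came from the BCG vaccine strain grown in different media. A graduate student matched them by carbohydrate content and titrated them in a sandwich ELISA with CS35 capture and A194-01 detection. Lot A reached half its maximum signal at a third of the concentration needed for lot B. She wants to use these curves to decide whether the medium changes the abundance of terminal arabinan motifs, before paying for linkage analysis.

Let c be carbohydrate concentration, n the number of terminal motifs per unit carbohydrate, and f their accessible fraction. The antibodies encounter c × n × f sites. In the simplest model, half-maximal signal requires a fixed number of sites, so:

EC50(B)/EC50(A) = [n(A)/n(B)] × [f(A)/f(B)].

The native curves therefore compare abundance only if accessibility is equal. Yet succinate can occupy a third or more of the termini and probably masks them. Stripping the esters should bring the accessibility ratio closer to one.

Incubate part of each lot in 0.25 N NaOH at 37 °C, initially for two hours. Neutralize, desalt and rematch by recovered carbohydrate. Titrate beside controls given premixed acid and base, taking the treated series four twofold steps lower, since saturation may need about tenfold less material. Keep antibody capture, because LAM without its fatty acids coats plastic poorly.

If the lots converge, acylation probably explained the gap. A persistent gap justifies linkage analysis. Neither outcome counts termini, because masking is inferred, and multivalent binding and aggregation can also move EC50.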